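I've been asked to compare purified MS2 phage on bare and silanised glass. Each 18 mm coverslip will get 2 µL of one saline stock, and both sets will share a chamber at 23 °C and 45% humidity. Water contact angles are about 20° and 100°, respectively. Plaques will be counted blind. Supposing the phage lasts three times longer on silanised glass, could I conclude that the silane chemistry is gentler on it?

Humidity differences would be the usual objection, but the shared chamber takes care of those. I'm less comfortable that each surface gets to decide how much room the sample occupies. Equal quantities on unequal areas differ in crowding, and anything sensitive to crowding will then look like a response to the surface.

My drops would cover roughly 12 mm² on bare glass and 2.5 mm² on silane, making the latter deposit nearly five times denser. On glass, a tenfold drop in density cuts virus survival about fivefold. Geometry could therefore supply my whole threefold difference, and I'd be crediting the silane with protection it doesn't give.

So I couldn't draw that conclusion. Identical drops aren't equivalent inocula when infectious units per wetted area differ. I'll measure the real footprints and aim for 10⁴ units/mm² on both. If I can't hold equal volumes on equal marked areas, that means about 1.2 × 10⁵ units on bare glass and 2.5 × 10⁴ on silane, with doses and drying times reported. I'll add a tenfold lower density and plot log survival time against log density. Only separation at matched density would point to another material effect.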